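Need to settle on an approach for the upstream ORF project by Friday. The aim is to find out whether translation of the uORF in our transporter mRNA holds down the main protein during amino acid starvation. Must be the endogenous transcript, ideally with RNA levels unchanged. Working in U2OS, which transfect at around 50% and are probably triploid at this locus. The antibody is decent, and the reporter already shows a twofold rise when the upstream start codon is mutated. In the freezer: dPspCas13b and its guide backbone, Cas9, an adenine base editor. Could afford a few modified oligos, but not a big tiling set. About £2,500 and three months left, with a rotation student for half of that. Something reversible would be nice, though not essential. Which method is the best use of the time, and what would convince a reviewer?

I'd use the adenine base editor to destroy the endogenous upstream start codon. It tests the same thing as your reporter and can edit all three alleles without a donor. Blocking with dPspCas13b is less predictable, and could obstruct scanning to the main ORF too. If your guide backbone is U6, you'd probably also need to switch to a U1 snRNA promoter cassette to get enough guide into the cytoplasm.

Before Friday, check for a PAM that puts the target A at about protospacer positions 4 to 8, with few bystanders. Editing the sense strand gives GTG and the antisense gives ACG. Both can initiate weakly, so test the exact change, with any bystanders, in your reporter.

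- In weeks 1 to 3, clone the guides, transfect, enrich by sorting or selection, and sequence at day 4 or 5.
- In weeks 4 to 8, assay the pools if editing exceeds about 70%, while the student isolates clones. Aim for three fully edited and three control clones, confirmed by amplicon sequencing.
- Use the last month for starvation time courses, such as 0, 2, 4, 8 and 16 hours, with dialysed serum and ATF4 as a positive control.

A reviewer will want quantitative westerns and mRNA levels from the same fed and starved samples, in at least three independent experiments. Compare the starvation response between genotypes, since an equal rise in both conditions shows only constitutive repression. Losing a uORF can also stabilise the RNA by preventing nonsense-mediated decay, so polysome qPCR showing a shift to heavier fractions is your best evidence for translation.

For reversible, independent support, buy two fully 2'-O-methyl or MOE steric blocking oligos over the upstream start codon, plus a mismatch control, and try 10 to 100 nM. Avoid gapmers, which degrade the RNA. They may not work without tiling, so cap that spending at about £700.

If there's no usable PAM, get a relaxed-PAM editor. Failing that, use Cas9 with a single-stranded donor, and expect to screen many more clones.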